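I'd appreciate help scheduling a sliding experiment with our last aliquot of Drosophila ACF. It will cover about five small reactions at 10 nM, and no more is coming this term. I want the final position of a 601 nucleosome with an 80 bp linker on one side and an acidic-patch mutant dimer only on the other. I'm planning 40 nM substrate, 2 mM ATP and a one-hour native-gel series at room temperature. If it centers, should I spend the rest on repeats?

Spend it on a longer incubation. At limiting ACF, this substrate can center early and move toward an end only overnight or over days, so one-hour repeats could all capture the same intermediate. The quick check is a 100 nM ACF course paired with an overnight sample at your usual level, but that course alone takes ten reactions' worth of enzyme. You will need to use time instead.

1. Set up three tubes at 10 nM ACF: mutant with ATP, mutant without ATP and wild type with ATP.
2. Take your early samples, reserving enough from every tube for about 17 and 90 hours. The delay is known from a single preparation, so yours could be faster or slower.
3. Read the controls first. If the no-ATP band drifts, or wild type loses centering or breaks down, use the remaining enzyme to sort out stability.
4. Look for the mutant's centered band giving way to faster nucleosome bands. Mobility won't tell you which end they represent, though H2B(S53C) cross-linking can.

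If only the mutant with ATP moves on, report centering as an intermediate followed by movement toward an end, without claiming the reaction is finished at 90 hours.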